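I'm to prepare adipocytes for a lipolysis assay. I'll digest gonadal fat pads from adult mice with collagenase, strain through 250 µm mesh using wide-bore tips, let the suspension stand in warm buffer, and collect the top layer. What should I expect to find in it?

Breakage is the usual worry, but coarse mesh and wide tips are suitably gentle.

I am, though, keeping one layer and throwing out the rest. That misleads whenever much of the target settles elsewhere. In flies lacking parkin, spinning out mitochondria hides a damage signal, probably because the damaged ones enter discarded fractions.

Here, that would take adipocytes that sink. Those differentiated in culture can: OP9 marrow cells induced for six days pellet at every stage, although some other cultures float, for unknown reasons. With cultured cells I'd check both fractions.

But mine come straight from adult fat. Each is almost entirely one lipid droplet, far beyond the roughly 40% by volume needed to float. I expect a creamy layer of mature adipocytes, with stromal and blood cells below. I'll collect it, wash it and run the assay.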